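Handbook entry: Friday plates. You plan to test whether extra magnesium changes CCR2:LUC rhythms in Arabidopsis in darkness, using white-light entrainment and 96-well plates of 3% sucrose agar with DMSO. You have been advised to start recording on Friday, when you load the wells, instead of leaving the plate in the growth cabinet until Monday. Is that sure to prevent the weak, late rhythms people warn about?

It avoids the weakening and delay that waiting adds, though rhythms can be weak for other reasons.

1. Load six-day-old seedlings on Friday afternoon. Each of the next three light/dark cycles would damp their rhythms further and delay phase about an hour.
2. Match age and time in the wells across magnesium levels, because either could be responsible.
3. Give failed fits a relative amplitude error of 1, because dropping them exaggerates robustness. Report that mean, the fitted-only mean and the percentage failing.
4. Book the reader to start at Friday's dusk.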